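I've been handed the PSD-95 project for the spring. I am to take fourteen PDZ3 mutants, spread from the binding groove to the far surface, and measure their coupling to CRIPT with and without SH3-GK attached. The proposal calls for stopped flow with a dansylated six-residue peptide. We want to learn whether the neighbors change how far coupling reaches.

Using one peptide throughout would be enough if I cared only about that complex. My claim is broader, though. The six-residue peptide gives largely opposite signs in these constructs, and extending it to fifteen native residues weakens couplings and brings the maps closer. So I need every cycle at both lengths, and twice the instrument time.

I mustn't write that the extra residues cause this. Extension also moves the dansyl group, and which matters is unsettled.

Which substitution can I use throughout? Aminobutyrate at P-2 makes the long peptide too fast for stopped flow, so I'll take norvaline at P-3. For biphasic multidomain traces, I'll pair the fast phases.

Then I'll subtract isolated from multidomain couplings within each length, carry the errors through and repeat several full cycles. Some contrast should remain: even with extension, coupling falls with distance in PDZ3 alone and shows no apparent trend with SH3-GK attached.

I'll order both peptide pairs and base my conclusion, for these ligands, on the differences they share.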